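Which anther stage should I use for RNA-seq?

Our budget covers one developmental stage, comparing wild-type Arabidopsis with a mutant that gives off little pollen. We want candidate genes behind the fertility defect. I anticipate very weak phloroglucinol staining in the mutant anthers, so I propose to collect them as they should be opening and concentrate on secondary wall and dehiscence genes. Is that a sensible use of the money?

You could end up with a convincing list of wall genes to explain an opening defect that your plant doesn't have. In cand1-3, phloroglucinol staining almost disappears, but lignin autofluorescence is roughly normal and the anthers open. Little pollen emerges because most of it aborts. Should your mutant be similar, late samples would largely reflect the absence of living pollen.

Find out what fails, and when, before harvesting. Prepare toluidine blue sections of stages 11, 12 and 13 from at least three plants of each genotype. Score the stomium at 13, since it is normally still closed at 12. Compare the contents at every stage, because a well-filled stage 11 anther can lose grains afterwards. Run Alexander stain on intact anthers from the same plants.

Closed anthers holding purple pollen would justify your focus on dehiscence. Open ones holding green, collapsed pollen would make this a study of abortion, and closed ones with collapsed pollen would involve both processes.

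Hold the sequencing order until then, and spend it on the stage just before the defect becomes visible.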